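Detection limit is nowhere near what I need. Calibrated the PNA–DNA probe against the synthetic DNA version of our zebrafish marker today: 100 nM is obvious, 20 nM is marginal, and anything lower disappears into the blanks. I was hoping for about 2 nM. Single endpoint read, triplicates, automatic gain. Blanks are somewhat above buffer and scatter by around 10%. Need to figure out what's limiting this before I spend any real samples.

My best bet is that measurement background and scatter are limiting me. The blanks are only somewhat above buffer, so probe leak is probably secondary. Three standard deviations is 30% of the blank, and I need about tenfold better signal to noise.

1. The optics may be poorly set, since automatic gain scales to the brightest well. I'll fix the gain using a 20 nM top standard, optimise wavelengths and read height, and use 50 to 100 flashes in a black plate.
2. Wells may differ at baseline. Rereading one plate will separate reader noise from well variation. I'll use a master mix, spin out bubbles and subtract each well's reading before target addition.
3. The reaction may be unfinished, since displacement on PNA is much slower than on DNA. Even with a ten-base toehold, 20 nM probe may need roughly 20 minutes to an hour at 37°C, and shorter toeholds can take hours. Timing varies with sequence, so I'll follow 2 and 20 nM target for several hours. If they're still climbing, I need longer incubation or, if my toehold is shorter, the full ten bases.
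4. Dilute target or probe may be sticking. I'll compare fresh dilutions in low-binding plastic with 0.01% Tween 20.

Next I'll run 0, 1, 2, 5, 10 and 20 nM with about 20 nM probe, eight blanks, buffer alone and a fully triggered control. If probe background then dominates, I'll reanneal with 20% excess quencher strand.

If 2 nM still fails, I'll need amplification or RT-qPCR. If it passes, I'll confirm with target spiked into spare extract, using RNA if that's what I'm detecting, since it can react faster than DNA unless it's folded.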